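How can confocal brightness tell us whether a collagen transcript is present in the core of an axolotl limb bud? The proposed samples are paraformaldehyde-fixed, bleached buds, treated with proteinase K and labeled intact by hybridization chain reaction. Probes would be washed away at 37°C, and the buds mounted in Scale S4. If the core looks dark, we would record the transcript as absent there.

Brightness is roughly background plus abundance multiplied by detection efficiency. Darkness therefore implies absence only when efficiency is adequate.

In small, bleached Schmidtea mediterranea, Scale S4 mounting eliminates signal, 23°C washes approximately triple it, and DEEP-Clear S1 depigmentation solution strengthens deep labeling. Should limb buds share those responses, your core could look falsely empty.

To isolate efficiency, hold abundance constant by splitting one batch. Cross S1 (30 minutes, 37°C) versus protease with 23°C versus 37°C washes, including no-probe controls. Compare single deep planes in glycerol at identical settings, taking background from probed, nonexpressing tissue. Switch only those steps that raise signal over background and leave buds intact.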